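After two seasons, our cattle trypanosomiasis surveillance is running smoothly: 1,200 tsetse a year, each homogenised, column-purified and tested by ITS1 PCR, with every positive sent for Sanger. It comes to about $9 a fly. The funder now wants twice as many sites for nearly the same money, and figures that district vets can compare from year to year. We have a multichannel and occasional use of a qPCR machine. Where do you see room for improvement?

I'd first drop the columns, which are probably your biggest avoidable cost. Try crude lysates in plates: crush each fly in about 200 µL of 5% Chelex with proteinase K, incubate at 56°C for an hour, heat at 95°C for 10 minutes and spin. Start with a 1:10 dilution, since whole flies inhibit PCR. Before switching, compare both methods on about 100 split homogenates, including weak positives, with a tsetse gene as an amplification control.

Next, sequence only ambiguous bands and about 10% of the rest. ITS1 size identifies the main cattle trypanosomes well enough for routine reporting.

Pools of five save more where prevalence is below about 5%, and you can estimate prevalence without retesting individuals. Above 10 to 15%, I'd stay with single flies. Keep the qPCR for validation, since occasional access is a bottleneck.

For comparable figures, fix the trap positions, trap type and sampling months, and report flies per trap per day alongside prevalence with confidence intervals. Fifty flies at 10% gives roughly 4 to 21%, so summarise by district.

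I'd also move to extracting just the head with its proboscis, cut off with a fresh blade. Trypanosome DNA from a blood meal can linger for about a week in the abdomen, inflating prevalence, but probably only a day in the head. Heads still yield T. vivax, T. congolense and T. brucei, though they miss infections confined to the midgut. Check that Chelex works on them, and test heads and bodies separately from a subset for one overlap season to preserve your baseline. Label the result "flies carrying trypanosome DNA" and state the tissue, since even a positive head doesn't prove a fly can transmit.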